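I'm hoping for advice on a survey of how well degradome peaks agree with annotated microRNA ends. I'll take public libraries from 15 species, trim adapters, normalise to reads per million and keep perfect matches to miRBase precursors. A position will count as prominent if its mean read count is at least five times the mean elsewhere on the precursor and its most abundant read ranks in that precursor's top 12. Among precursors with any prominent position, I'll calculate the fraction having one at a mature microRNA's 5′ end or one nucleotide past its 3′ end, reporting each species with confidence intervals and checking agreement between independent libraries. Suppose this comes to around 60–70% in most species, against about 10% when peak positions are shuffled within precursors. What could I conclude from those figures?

A fivefold cutoff could admit some random decay fragments, but these would have no reason to favour annotated ends. Your shuffle uses the same called peaks, so it already measures how often they would hit by chance. Another cutoff might move the percentages, but admitted noise cannot plausibly explain 60–70% against 10%.

With independent libraries agreeing, you could conclude that prominent degradome peaks coincide with annotated microRNA ends roughly six to seven times as often as chance predicts. In most species, about two thirds of precursors with a prominent peak have a supported end, consistent with the libraries capturing real processing cuts.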